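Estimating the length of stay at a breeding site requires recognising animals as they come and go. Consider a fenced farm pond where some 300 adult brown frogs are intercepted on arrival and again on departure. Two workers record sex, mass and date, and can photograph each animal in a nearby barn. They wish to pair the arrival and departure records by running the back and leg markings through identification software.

Photograph each frog briefly submerged in shallow, clean, amphibian-safe water, while an assistant holds its ankles and draws the hind legs gently back without twisting or fully extending them. Use a plain, shaded container, and shoot square to the back through still water without flash. Drying and shading alone leave shadows from skin relief, which software confuses with pigment. Immersion suppresses both these and gloss, while the standard pose consistently reveals leg markings that sitting conceals. Evidence across species and settings is lacking, so confirm that known recaptures rank first.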